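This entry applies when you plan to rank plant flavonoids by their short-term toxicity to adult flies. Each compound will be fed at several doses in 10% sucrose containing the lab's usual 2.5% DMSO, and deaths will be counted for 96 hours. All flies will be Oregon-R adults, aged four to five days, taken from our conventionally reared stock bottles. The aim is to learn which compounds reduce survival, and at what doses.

Use the usual 2.5% DMSO. That level is a problem when an assay includes germ-free flies, because it causes significant mortality by itself in young germ-free Oregon-R adults on sucrose. Here every fly is conventionally reared, and conventional adults of this strain and age tolerate it on this diet for 96 hours.

1. Collect adults aged four to five days and assign them to vials at random, with equal numbers and the same sex ratio. This keeps differences between bottles from looking like differences between compounds.

2. Dissolve each flavonoid in DMSO at 40 times each intended dose. A separate stock for every dose keeps the solvent level constant across the series.

3. Bring 250 µL of stock to 10 mL with sucrose solution, which gives 2.5% DMSO. Look for precipitate, since undissolved compound makes the dose unreliable.

4. Prepare a vehicle control with 250 µL of plain DMSO per 10 mL, and a control with sucrose alone. The first is the baseline for the compounds, and the second shows whether the batch of flies is healthy.

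5. Set up at least three vials per treatment and mix their positions in the incubator. Flies in a vial share their surroundings, so the vial is the unit of replication.

6. Renew the solutions on the same schedule in all vials, because a dry feeder kills flies regardless of dose.

7. Count deaths at 24, 48, 72 and 96 hours. Daily counts separate compounds that act quickly from those that act slowly.

8. Compare each dose with the vehicle control, so that the flavonoid is the only difference. Rank the compounds by the dose needed to reduce survival, and report the ranking for conventional Oregon-R adults at 2.5% DMSO.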